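Inducible lineage tracing is meant to label one cell type, permanently, only while a drug is given. In mouse mammary glands, pregnancy can produce labelled cells of a second type with no drug at all, probably through promoter leak. One type then seems to have turned into the other.

A fly reporter for nerve terminals should similarly light up only where a genetic driver activates it. It can stain one brain region with unrelated drivers, possibly by expressing itself unprompted, and so suggests connections that aren't there. Each error comes from reasoning that a process cannot be responsible because it was switched off.

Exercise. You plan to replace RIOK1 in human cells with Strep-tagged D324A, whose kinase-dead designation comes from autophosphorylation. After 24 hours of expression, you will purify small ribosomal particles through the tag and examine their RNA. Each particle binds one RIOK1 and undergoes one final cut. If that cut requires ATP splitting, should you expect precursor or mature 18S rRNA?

Solution. Predicting precursor assumes that the off state is absolute. Where a single event leaves a lasting product, even feeble activity can build a strong signal. The mutant corresponds to the two supposedly silent genes, and the irreversible cut to the permanent label. You may therefore recover mostly mature RNA even if splitting is required, and would reject the hypothesis without grounds.

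The particular defect has to be learned from structural evidence, which suggests that D324A sits on matured subunits with ADP and a phospho-aspartate. It probably cleaves ATP once and fails at release, so neither mature RNA nor a negative free-phosphate test excludes catalysis.

Start instead with uncut particles, enriched by RPS26 depletion, and test restoring that protein. For mutant and wild type, compare an hour in buffer, 1 mM ATP and 1 mM non-hydrolysable AMP-PNP. Argue that binding suffices only if the analogue stimulates cutting.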